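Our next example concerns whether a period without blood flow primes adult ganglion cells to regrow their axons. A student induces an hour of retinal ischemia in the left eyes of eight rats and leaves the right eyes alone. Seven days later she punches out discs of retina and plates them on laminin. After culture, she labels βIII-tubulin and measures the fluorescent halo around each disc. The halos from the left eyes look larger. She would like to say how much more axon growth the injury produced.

Some of the glia that crawl out of a retinal explant express βIII-tubulin, and more of them crawl out after ischemia. These Müller cells and astrocytes can enlarge her halos even if axon growth is identical in both eyes.

So she needs a second label, GFAP, to identify them, along with a nuclear stain. Working from coded images, she should trace a complete ring 200 µm beyond each disc's border. She scores a crossing only for a fine, unbroken fiber that has tubulin and lacks GFAP. Why not trust the distance alone? Long glial processes may reach the ring too. When a fiber lies on top of a glial process, she separates them by confocal sectioning, so that a real axon is not discarded.

She then averages five to eight attached discs per retina and compares left with right in each rat. Glial spread is reported separately, as outside GFAP area over disc area. The injury may well have stimulated axons, and these counts will let her find out.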